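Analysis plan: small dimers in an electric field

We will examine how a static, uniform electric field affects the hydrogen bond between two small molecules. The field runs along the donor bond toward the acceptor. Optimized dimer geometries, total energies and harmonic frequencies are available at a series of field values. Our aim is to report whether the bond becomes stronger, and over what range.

The usual measure is the H···A distance, but it can plateau while binding grows. We will instead report D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), optimizing each monomer in the same field F with its dipole aligned. Zero-field monomers would make their own stabilization by the field look like binding. Larger D means a stronger bond, and a growing red shift of the donor X–H stretch will provide qualitative support above about 0.5 V/Å. Near that field, the stretch can red-shift while binding stalls or slightly weakens, so D will settle any disagreement.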